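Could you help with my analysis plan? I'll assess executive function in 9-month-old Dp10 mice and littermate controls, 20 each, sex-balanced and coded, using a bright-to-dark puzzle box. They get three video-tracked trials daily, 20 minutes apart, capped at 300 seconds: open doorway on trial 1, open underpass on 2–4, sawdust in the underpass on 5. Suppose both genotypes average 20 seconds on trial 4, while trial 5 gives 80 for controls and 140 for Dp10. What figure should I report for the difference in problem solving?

Let's put the times side by side. Controls go from 20 to 80 seconds, so the sawdust costs them 60. Dp10 mice go from 20 to 140, so it costs them 120. With three trials daily, trials 4 and 5 fall on the same day, 20 minutes apart, which gives us a good baseline. The equal trial 4 times argue against appreciable differences in walking speed, motivation to escape the light or memory of the underpass.

We should still ask whether Dp10 mice simply dig more slowly, since an open underpass doesn't test that. Pushing through a short stretch of loose sawdust is light work, taking perhaps 10 to 20 seconds of actual digging as a rough estimate. The rest of the delay goes on investigating, retreating and returning. To add 60 seconds through mechanics alone, Dp10 mice would have to dig roughly four to seven times more slowly. Even taking 30% longer would add only about 3 to 6 seconds. A severalfold disability is unlikely in animals that cross the arena and negotiate the underpass as quickly as their littermates, and the videos would readily show prolonged, ineffective digging.

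Next, do we run out of clock? The means of 80 and 140 are well below 300 seconds, although a few individuals could time out. If those are mostly Dp10 mice, the cap will make our difference somewhat conservative. It is unlikely to have created the gap, and we can state how many reached it.

So we report that Dp10 mice took 60 seconds longer to solve the sawdust problem, calculated as (140 − 20) − (80 − 20). That is twice the obstacle-related delay of controls, and it is reasonably read as poorer problem solving on this task.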